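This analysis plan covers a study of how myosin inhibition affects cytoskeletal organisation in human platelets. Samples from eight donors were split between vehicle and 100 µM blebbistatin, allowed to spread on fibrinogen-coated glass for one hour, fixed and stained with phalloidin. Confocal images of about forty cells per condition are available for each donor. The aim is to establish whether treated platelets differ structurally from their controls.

The analysis will use conventional confocal morphology. Shape can conceal a defect when myosin is only mildly inhibited, because residual activity still builds a normal-looking cytoskeleton, and super-resolution measurements of packing are then needed. At 100 µM blebbistatin, inhibition is nearly complete and the organisation of the whole cell is expected to change, so the existing images are sufficient.

An analyst blind to treatment will segment isolated platelets using one fixed rule. The primary outcomes will be actin alignment, calculated from the distribution of fibre orientations within each cell, and circularity, calculated as 4π times area divided by perimeter squared. The fraction of cells containing actin nodules will be a secondary outcome. Treatment is expected to reduce alignment, make outlines more irregular and increase nodules.

Spread area will be reported descriptively. It can remain normal even at this dose, so an unchanged area will not count as failed inhibition.

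Cell values will be summarised for each donor and condition. The eight paired differences will be reported with their mean and a 95% confidence interval.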